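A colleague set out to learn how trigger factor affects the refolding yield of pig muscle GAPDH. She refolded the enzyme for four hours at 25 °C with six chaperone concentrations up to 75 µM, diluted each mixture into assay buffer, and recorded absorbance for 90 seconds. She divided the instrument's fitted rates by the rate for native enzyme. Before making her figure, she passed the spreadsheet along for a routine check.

The assays need repeating with much longer recordings. These rates mainly reflect enzyme that was active at sampling. They miss subunits that are nearly folded on trigger factor but have yet to form tetramers. After dilution, rebinding competes with assembly and causes a lag that can exceed ten minutes. Because more chaperone lengthens the lag, her figure could suggest blocked folding where assembly is merely late. Refitting 90 seconds of data cannot repair this.

She should try 30–60 minutes on the 75 µM sample, reading every 10 seconds and continuing if it still curves upward. The whole series should then be recorded for that long, with matched enzyme amounts and dilutions and plenty of substrate.

For each trace, including the native control, she should fit the steepest sustained straight section and subtract the blank slope. The yield is 100 times the ratio of sample to native. Any trace limited by substrate or product gives only a lower bound. A decline that survives this analysis belongs in the figure, because the lag is not known to explain every loss.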